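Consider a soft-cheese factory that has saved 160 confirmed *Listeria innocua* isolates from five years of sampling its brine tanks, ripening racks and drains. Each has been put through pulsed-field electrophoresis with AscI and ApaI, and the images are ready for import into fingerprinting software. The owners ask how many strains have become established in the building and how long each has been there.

A strain's observed persistence is its last isolation date minus its first. Suppose it contributes n isolates with good AscI patterns. If ApaI failed independently with probability p, requiring both profiles would erase that strain with probability pⁿ, which is negligible for a frequently recovered resident.

However, some *L. innocua* clones consistently fail with ApaI. Their probability of erasure is 1, however large n becomes. Even the factory's commonest, oldest strain could disappear.

It follows that inclusion must depend only on AscI. Cluster those patterns (Dice, UPGMA, 1.5% tolerance) and group indistinguishable ones.

Reproducible failure also carries information, once technical faults are excluded. Repeat once with a fresh plug. If AscI cuts that plug and ApaI cuts a known control but again fails on the isolate, record "ApaI non-typeable". Hence:

Pulsotype = AscI pattern + (ApaI pattern or non-typeable status).

Calculate date spans for these pulsotypes against a preset threshold, such as six months. Unrelated strains could share a failure, so mark single-enzyme calls and sequence representatives. How often clones behave this way is poorly known, so count failures by type and run.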